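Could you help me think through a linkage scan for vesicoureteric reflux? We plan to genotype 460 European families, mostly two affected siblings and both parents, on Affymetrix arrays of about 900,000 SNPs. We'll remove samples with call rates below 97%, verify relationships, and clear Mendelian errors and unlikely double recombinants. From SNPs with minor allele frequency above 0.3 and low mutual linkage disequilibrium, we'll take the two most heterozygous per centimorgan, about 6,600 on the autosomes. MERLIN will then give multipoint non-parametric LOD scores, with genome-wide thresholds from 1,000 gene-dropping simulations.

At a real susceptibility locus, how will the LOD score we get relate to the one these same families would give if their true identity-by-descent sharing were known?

The main question is whether discarding over 99% of the SNPs loses inheritance information. Siblings share segments tens of centimorgans long, and each parent is heterozygous at nearly half the selected markers. That gives roughly one informative marker per centimorgan per parent, against about one crossover per hundred centimorgans per meiosis. With parents genotyped, sharing is uncertain mainly beside crossovers and at chromosome ends. A serious loss would require much wider gaps or many missing parents.

The cleaning steps could also alter the signal. Undetected genotyping errors tend to reduce apparent sharing, while removing double recombinants could erase real events. However, true double crossovers within a few centimorgans are very rare, so this filter removes almost entirely errors. Residual linkage disequilibrium could inflate sharing, but pruning and parental genotypes leave it little scope.

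The observed LOD should therefore be very close to the one from true identity-by-descent sharing, averaging slightly lower. Information content should be roughly 95% or better over most of the genome, so a true-sharing LOD of 4 would typically appear as about 3.8 to 3.9, with small chance deviations in either direction. MERLIN's information output will identify any local gaps, and restoring the discarded SNPs would add little.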